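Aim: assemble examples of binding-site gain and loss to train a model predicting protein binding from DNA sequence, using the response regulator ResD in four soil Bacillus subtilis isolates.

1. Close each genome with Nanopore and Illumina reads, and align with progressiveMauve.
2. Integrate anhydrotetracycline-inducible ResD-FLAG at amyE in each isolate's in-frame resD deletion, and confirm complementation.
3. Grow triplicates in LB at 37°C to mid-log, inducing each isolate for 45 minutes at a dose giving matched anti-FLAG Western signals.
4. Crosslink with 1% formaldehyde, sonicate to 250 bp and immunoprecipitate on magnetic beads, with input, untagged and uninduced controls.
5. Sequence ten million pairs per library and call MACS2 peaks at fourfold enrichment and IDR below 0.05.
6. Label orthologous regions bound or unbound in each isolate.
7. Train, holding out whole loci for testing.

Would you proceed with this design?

The model will see only DNA sequence, so I need a change from bound to unbound to reflect a change in that sequence. What else could separate these isolates? Closed genomes and alignment largely deal with missing regions and mapping artefacts. Inputs account for copy number, untagged controls expose nonspecific recovery, and complementation argues against a disabling tag. The in-frame deletion should preserve downstream resE expression, while holding out whole loci keeps near-identical orthologues from leaking into testing.

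The matched Westerns give me more pause. They equalise total ResD, but occupancy at many targets depends on phosphorylation by ResE, which responds to oxygen limitation and respiratory state. In aerated mid-log LB, that signal is probably weak and sensitive to small differences. Soil isolates can differ in oxygen consumption, clumping and ResE activity, so the same medium and protein abundance need not give the same amount of active regulator. Complementation shows that the protein can work, without establishing how active it is at harvest.

An isolate with less phosphorylated ResD would tend to lose weaker peaks across the genome, even where the DNA is identical, though some labs have seen this kind of effect and others have not. The fourfold cutoff would then turn a modest shift, say from fivefold to threefold enrichment, into an apparent site loss. IDR would not catch this, because a physiological difference can be perfectly reproducible. Since true gains and losses may be scarce within one species, these false examples could make up much of the informative training set, and the test set would share the error.

I think this is a substantial risk, though I cannot tell its size, and I would proceed with two changes. First, I would harvest under a defined activating condition, such as anaerobic growth with nitrate, confirming comparable occupancy by ChIP-qPCR at strong and weak sites whose sequences are identical across isolates. Second, I would assign gains and losses from quantitative differences normalised to such invariant sites, leaving borderline cases unlabelled.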